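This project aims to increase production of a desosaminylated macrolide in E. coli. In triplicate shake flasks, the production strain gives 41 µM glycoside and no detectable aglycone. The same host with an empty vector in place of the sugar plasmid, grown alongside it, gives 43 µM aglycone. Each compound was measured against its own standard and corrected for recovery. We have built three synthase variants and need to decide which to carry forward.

**Analysis plan.** Complete conversion can conceal a large gain from sugar engineering when adding the sugar genes has depressed total polyketide output. Here, molar output with those genes is 41/43, or about 95%, of output without them, so there is almost no loss to recover.

We will therefore proceed with the synthase comparison. Each variant will be grown beside the current producer in biological triplicate and ranked by absolute glycoside titre, reported with confidence intervals. We will advance the best variant that reproducibly exceeds its parent, recording free aglycone as usual.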